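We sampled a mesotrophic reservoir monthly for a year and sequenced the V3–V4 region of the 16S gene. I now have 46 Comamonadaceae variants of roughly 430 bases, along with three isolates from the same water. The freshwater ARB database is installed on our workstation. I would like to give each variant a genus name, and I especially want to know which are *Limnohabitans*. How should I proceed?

Most people would hold the curated alignment fixed, add the variants and copy the nearest label, but that inherits any mistakes in the references. These genera differ at so few positions that small alignment errors can rearrange the tree, and neither bootstrapping nor another algorithm will reveal them. Lhab-A2 in particular appears to contain both *Limnohabitans* (LimD) and a *Polaromonas*-related lineage.

1. Gather references from across each candidate tribe. Supplement them with near-full-length sequences of cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and every other neighbouring genus. A missing genus cannot expose a misplaced reference.
2. Delete all gaps and run references and variants through MAFFT together. This is the decisive step. You could instead correct the entire alignment against predicted helices.
3. Let the data determine the model, which might be GTR+Γ+I, and compute maximum likelihood and Bayesian trees.
4. Do the same with the original alignment, and with every sequence cropped to V3–V4. Rely on groups that keep their support at both lengths after realignment.
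5. Look at whether each tribe's references remain one clade. Where they separate, record which part each variant joins.
6. Examine whichever probe sites your reads reach. Within Lhab-A2, LimD has the R-BT065 and Rho-BAL47 targets, and the other lineage has neither. Missing R-BT065 alone does not rule out *Limnohabitans*, since LimA (Lhab-A3) lacks it too.
7. Assign a genus only where placement is stable and available signatures agree. Otherwise, give the family and database label. Leave Lhab-A4's membership in *Limnohabitans* unresolved.

For your isolates, compare the tree with the more variable 16S–23S spacer, watching for differing operon copies. Even nearly identical strains may use different substrates.

LimD was defined from environmental sequences alone, and the frequency of wrong assignments is unknown. Comparing your original and realigned trees will show how much changes for your reservoir.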